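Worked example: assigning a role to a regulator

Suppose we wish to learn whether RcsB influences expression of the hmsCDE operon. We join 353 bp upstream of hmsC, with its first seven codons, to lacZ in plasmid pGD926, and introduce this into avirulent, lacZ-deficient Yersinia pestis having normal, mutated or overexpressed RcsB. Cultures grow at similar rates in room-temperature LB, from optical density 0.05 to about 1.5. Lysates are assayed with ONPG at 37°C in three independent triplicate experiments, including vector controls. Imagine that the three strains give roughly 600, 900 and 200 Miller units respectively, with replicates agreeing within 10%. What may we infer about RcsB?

The obvious reading is that RcsB reduces expression from the hmsC promoter. Mutating it raises activity from 600 to 900 units, or 1.5-fold, while overexpressing it lowers activity to 200, a threefold fall. Both changes comfortably exceed the 10% scatter.

Could a fragment on a plasmid mislead us about the chromosomal operon? To reverse our conclusion, the fragment would have to omit a distant site through which RcsB exerts a stronger, opposite effect, or plasmid abundance would have to track RcsB over a 4.5-fold range. Neither is likely. Most bacterial regulatory sites lie within a couple of hundred bases of the promoter, so 353 bp is a reasonable span, and the fusion retains the native translation start. All three strains carry the same low-copy reporter, grow at similar rates and are harvested at similar densities, while the vector controls account for effects of the backbone. Extra promoter copies might dilute the available regulator a little, but that would tend to understate repression. Plasmid context could thus alter the exact ratios, with little prospect of creating opposite responses to loss and excess of RcsB.

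The straightforward inference holds. RcsB negatively regulates hmsCDE expression under these conditions, whether directly or through an intermediate. Its normal level holds reporter expression about a third below that of the mutant, and additional RcsB represses it further.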